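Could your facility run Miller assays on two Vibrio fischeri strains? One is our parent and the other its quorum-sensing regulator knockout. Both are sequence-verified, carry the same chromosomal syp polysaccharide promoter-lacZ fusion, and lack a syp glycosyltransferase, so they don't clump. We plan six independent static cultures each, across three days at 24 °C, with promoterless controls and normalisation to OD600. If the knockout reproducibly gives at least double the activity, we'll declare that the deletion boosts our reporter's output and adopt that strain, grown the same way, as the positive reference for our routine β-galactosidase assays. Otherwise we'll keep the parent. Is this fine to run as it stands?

The decision rests on whether one strain reliably gives more β-galactosidase activity per unit of optical density than the other, so the relevant risks are those that could fake a twofold difference.

Aggregation would be the first concern with a syp reporter, because polysaccharide production can distort both OD600 and sampling. Both strains lack a glycosyltransferase and do not clump, which removes that problem. Endogenous ONPG hydrolysis or background absorbance could differ between strains, but the promoterless controls would reveal it. Altered luminescence is far too faint to disturb an ordinary absorbance reading.

Static cultures develop oxygen gradients, and a quorum-sensing mutant may differ in growth or cell size. A modest change in light scattering is unlikely to produce a doubling by itself, and six independent cultures over three days should expose an unstable difference. The deletion might also raise LacZ activity indirectly, through altered physiology. That would matter for a claim that the regulator directly represses the syp promoter, but the proposed claim concerns only reporter output. Likewise, the effect might vanish with shaking or at another temperature, but the reference strain will be grown exactly as it was tested.

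None of these risks is likely to undermine the stated decision, and keeping the parent is a harmless fallback. The assays are fine to run as planned.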